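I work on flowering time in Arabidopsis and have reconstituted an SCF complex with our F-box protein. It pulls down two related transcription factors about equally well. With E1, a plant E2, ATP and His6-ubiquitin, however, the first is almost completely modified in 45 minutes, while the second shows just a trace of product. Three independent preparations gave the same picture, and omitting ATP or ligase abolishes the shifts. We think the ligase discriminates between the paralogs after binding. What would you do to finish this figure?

I would first find out whether the difference survives with untagged ubiquitin. His6 on ubiquitin can make a good substrate look poor while another substrate of that ligase is unaffected. Your first paralog therefore cannot vouch for the second, and neither fresh preparations nor omission controls would expose the problem. The evidence is slim and does not establish that this happens with plant ligases, but a direct check is quick.

1. Prepare each paralog with untagged ubiquitin and with His6-ubiquitin, adding a ligase-free partner for every reaction. If available, include Flag-ubiquitin to distinguish sensitivity to His6 from sensitivity to tags generally.
2. Hold all other ingredients constant, particularly your plant E2. Reasonable starting amounts are 0.2 µM transcription factor, 75 µM ubiquitin, 170 nM E1, 0.25 µM E2, 50 nM neddylated SCF and 5 mM Mg-ATP, at 30°C.
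3. Transfer aliquots into SDS sample buffer at 0, 2, 5, 15, 45 and 90 minutes.
4. Probe for each transcription factor and measure its unmodified band, U, on an unsaturated image. Compute 1 − U(t)/U(0), then compare initial rates after subtracting ligase-independent loss. Ladders detected with different antibodies cannot be compared by brightness.
5. Look at which protein benefits from removing the tag. If only the second does, the original contrast was biased, and you should rebuild the figure from the untagged reactions. If both gain similarly, suspect the tagged stock or a general tag effect, and again use the untagged rates.
6. If neither benefits, try other E2s in separate reactions, check the second paralog's folding, measure binding at assay concentrations, and ask whether it needs a priming modification.

Discrimination after binding becomes a reasonable proposal if the gap persists through these checks. Your positive result for the first paralog already holds, although showing that either factor is regulated this way in Arabidopsis will take experiments in plants.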